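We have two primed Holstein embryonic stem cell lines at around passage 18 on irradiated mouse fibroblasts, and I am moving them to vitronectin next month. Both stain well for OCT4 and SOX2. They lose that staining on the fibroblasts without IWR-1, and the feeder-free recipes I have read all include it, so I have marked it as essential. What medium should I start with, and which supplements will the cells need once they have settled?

Start with IWR-1, but retest it after the move. It seems to counter WNT coming from the fibroblasts. On vitronectin with FGF2 and Activin A, OCT4 and SOX2 can persist without it for at least four passages. Its presence in a recipe doesn't demonstrate a need.

Get both lines growing steadily in N2B27 plus low-fatty-acid BSA (1%), FGF2 (20 ng/mL), Activin A (20 ng/mL) and IWR-1 (2.5 µM). Avoid swapping in Essential 6 or knockout serum replacement. Split between 1:5 and 1:10 every third or fourth day, using Y-27632 (10 µM) when you seed. Don't worry when the colonies spread into a sheet.

Then put each line through these conditions for four to five passages, tracking growth and staining at the end.

| Surface | IWR-1 | CHIR99021 (3 µM) | Expected OCT4 and SOX2 |
|---|---|---|---|
| Vitronectin | Yes | No | Retained |
| Vitronectin | No | No | Retained |
| Vitronectin | No | Yes | Lost |
| Vitronectin | Yes | Yes | Retained |
| Feeders | No | No | Lost |

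CHIR99021 activates WNT, and those two rows make an uneventful withdrawal interpretable. They show that WNT can still disrupt your cells and that IWR-1 still protects them.

Not every lab sees the same thing, so watch the second row closely. If it loses markers, stay on IWR-1 and check for lingering fibroblasts or endogenous WNT signaling.

Afterward, remove the growth factors individually. Cultures lacking FGF2 should die in roughly two passages, and those lacking Activin A should differentiate. TGFβ1 won't cover for Activin A at 3 ng/mL, though more might.

The case for omission covers only short-term growth and staining. Before committing, confirm a normal karyotype, differentiation potential and stability over more than 30 passages, and keep using IWR-1 on feeders and for new derivations. Feeder WNT is also only the probable explanation. You can probe it using feeder-conditioned medium with and without IWR-1, keeping Activin A equal throughout.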